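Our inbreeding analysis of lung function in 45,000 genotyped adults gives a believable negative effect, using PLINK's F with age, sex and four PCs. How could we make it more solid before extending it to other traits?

I'd first switch the main measure to F_ROH, because PLINK's F is sensitive to allele frequencies, ancestry and genotyping error. The recessive variants responsible also appear mostly rare, so chance homozygosity at common SNPs adds noise and shrinks slopes from --het or --ibc, especially in outbred cohorts. Using unimputed array genotypes, call autosomal runs of homozygosity of at least 1.5 Mb and 50 SNPs, without LD pruning, and divide their total length by the autosomal length covered. F_ROH's advantage may not hold everywhere, so also fit it together with your present F and check which carries the effect.

The main threat is confounding, since parental relatedness tracks social background. Use 10 to 20 PCs, add centre, batch and smoking, and see whether education and deprivation shrink the estimate. Analyse ancestry groups separately, and handle relatives with a mixed model. Fit it with and without height, which itself falls with inbreeding and could explain much of a lung function effect.

Next, check whether a few people drive the result by dropping those with F_ROH above about 0.04. If you have siblings, fit a within-family model, which is the strongest test because their differences in F_ROH come from random segregation. It will be imprecise, so look for a compatible effect size, and seek replication in another cohort.

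Before extending, fix the pipeline, trait list and multiple-testing threshold, and use height as a positive control. Report effects at F_ROH of 0.0625, the expectation for children of first cousins, so that readers can judge their size.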